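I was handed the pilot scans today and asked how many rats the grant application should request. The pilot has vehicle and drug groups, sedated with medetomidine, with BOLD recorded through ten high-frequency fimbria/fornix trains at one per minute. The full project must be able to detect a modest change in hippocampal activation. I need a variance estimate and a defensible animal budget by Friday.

Normally I would put the pooled standard deviation into a power calculator, but here it may blend two populations. About half of sessions show a long-lasting first hippocampal response, probably from afterdischarges, and their late responses are larger too. Omitting early trains would leave that mixture intact. It inflates variance and moves the apparent drug effect by the difference in class fractions times the amplitude gap between classes. I can estimate that gap from vehicle rats.

So classification comes first. I will normalize to the initial baseline, keep slow elevations unfiltered, and inspect first-train recovery with treatment hidden. Two clusters will give me a cutoff, whereas a single pattern means no split. Each scan gets its own hippocampal label, shared by every region, because rats can change state between scans.

Then I will tabulate classes by group. A drug effect on afterdischarge probability would matter in itself and could bias within-class estimates. The pilot cannot exclude one, so the all-animal comparison stays in.

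For amplitudes, I need 100 × (signal / baseline − 1), taking the 12 seconds before each train as baseline. Trains five to ten give one mean per rat and region. I will look separately at train one and at time to peak. I will fit amplitude ~ treatment × state, or use only the afterdischarge class, with narrower claims, if it alone is large enough.

With within-class standard deviation s and smallest worthwhile effect d, I need roughly 16 × (s/d)² rats per treatment in that class for 80% power at two-sided 5% significance. I must then double that, since only about half will land there, and add a margin.

Before submitting, I will check that splitting reduces the spread after train one and that relabeling doubtful sessions barely changes the budget. The supporting evidence is thin, so I will request electrophysiology to verify the labels.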